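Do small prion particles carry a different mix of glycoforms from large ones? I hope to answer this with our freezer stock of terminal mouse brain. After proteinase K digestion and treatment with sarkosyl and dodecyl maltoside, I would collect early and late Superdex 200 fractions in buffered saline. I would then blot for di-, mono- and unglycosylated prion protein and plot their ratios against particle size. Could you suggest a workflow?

Take your size axis from velocity gradients. With no detergent in the eluent, large multimers of at least one mouse strain elute late, so both of your pools could contain big particles. Not every lab gets the same result, so check by sedimenting your load and late peak through 4–48% iodixanol for 1 h at 200,000 × g and 4 °C, alongside 15–665 kDa markers. Should you monitor scattering, run a detergent blank to identify micelles. Then blot across the gradient and plot glycoform ratios against sedimentation position.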